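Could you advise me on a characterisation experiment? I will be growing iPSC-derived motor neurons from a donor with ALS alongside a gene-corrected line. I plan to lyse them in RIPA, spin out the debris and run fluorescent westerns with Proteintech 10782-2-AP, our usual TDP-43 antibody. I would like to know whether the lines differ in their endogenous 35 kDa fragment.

Add Abcam ab57105 to a pilot. Your usual antibody shows full-length TDP-43 in iPSC-derived neurons but does not reliably detect the fragment, so it could hide a difference. In SH-SY5Y lysates, ab57105 detects a faint 35 kDa band, but evidence is limited, labs' results vary, and its advantage in neurons is not established. Probe duplicate lanes of both lines and TDP-43 knockdown neurons with each antibody, then inspect them overexposed. Use whichever yields a measurable fragment band that decreases with knockdown. Should both fail, describe the fragment as undetected rather than absent.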